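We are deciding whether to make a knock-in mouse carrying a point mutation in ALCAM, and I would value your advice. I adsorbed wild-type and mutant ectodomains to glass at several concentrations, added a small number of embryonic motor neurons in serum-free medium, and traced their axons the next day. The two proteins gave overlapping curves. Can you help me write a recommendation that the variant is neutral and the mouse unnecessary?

Your tracings come from neurons responding to everything on the coverslip, which apparently includes proteins they deposit themselves. Even a thin, one-day culture without serum can grow well enough on glass to conceal a coating's contribution. An inactive mutant could therefore match wild type, so hold the recommendation.

Experience differs among labs. Check yours by seeing whether uncoated glass gives similar axons, then compare the proteins this way:

1. Obtain hexagonal arrays of roughly 5 nm gold dots at 30, 55, 70, 85 and 140 nm spacing, verified by electron microscopy.
2. Cover the exposed glass with polyethylene glycol (PEG) silane. This matters most, and PEG-only controls must stay essentially free of cells until fixation.
3. Put thiol-nitrilotriacetic acid on the gold and load it with nickel.
4. Bind each ectodomain, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes before plating.

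Plot attachment and length separately against density, which is 1.155 × 10⁶/d² per µm² for spacing d in nanometers, assuming one protein per dot. A mutant that needs closer dots than wild type is impaired in this assay, which strengthens the case for your mouse.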